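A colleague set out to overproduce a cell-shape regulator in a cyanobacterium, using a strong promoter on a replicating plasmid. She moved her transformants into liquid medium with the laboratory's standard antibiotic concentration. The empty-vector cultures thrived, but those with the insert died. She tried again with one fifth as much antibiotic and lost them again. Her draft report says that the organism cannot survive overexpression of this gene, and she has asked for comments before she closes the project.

Her conclusion is premature, because a fivefold cut may still leave the dose too high. Strains of this kind can require a tenth or less of what the vector control tolerates. The antibiotic probably enriches for cells with many plasmid copies, and those cells poison themselves with the regulator. That explanation is an inference, but she can test the remedy directly.

Calling the standard concentration C, she should restart near C/15 and include low-dose plates when selecting fresh transformants, as a precaution. Alongside, she should run C, C/2, C/4, C/8, C/16 and C/32, with plasmid-free cells at each level. Every culture needs several transfers, as doses that allow growth at first can kill later. Spinning down a sample each time will reveal lysis as blue or pink liquid above the pellet.

She should keep a concentration at which cells stay intact and hold the plasmid. If untransformed cells survive there too, early passages and frequent plasmid checks are the answer. An immunoblot against the control at that concentration will then show whether living cells overproduce the protein.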